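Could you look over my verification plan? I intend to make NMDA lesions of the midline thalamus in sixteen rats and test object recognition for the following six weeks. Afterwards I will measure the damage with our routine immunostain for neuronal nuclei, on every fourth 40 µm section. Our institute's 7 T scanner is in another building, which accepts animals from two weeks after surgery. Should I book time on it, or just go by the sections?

Go by the sections.

A scan earns its place when it can be done soon after the infusion. At one hour, T2 brightness in this region picks out successful lesions, although it exaggerates their size severalfold, and you can avoid testing rats whose surgery failed. Your animals cannot reach the scanner for two weeks. The brightness comes from transient oedema and will no longer be identifiable by then, so its absence would tell you nothing about who to exclude.

The other usual concern is low-magnification cresyl violet tracing, which returns about half the volume obtained with NeuN. You are already staining for neuronal nuclei, so nothing needs changing there. Stain comparisons vary from lab to lab, so confirm at high magnification in your first brains that the unstained zone has lost its neurons.

Outline that zone blind to behaviour, total the areas and multiply by 0.16 mm. Use more sections if the coefficient of error is above 7%. Skip the booking, test all sixteen rats, and decide inclusion from histology.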